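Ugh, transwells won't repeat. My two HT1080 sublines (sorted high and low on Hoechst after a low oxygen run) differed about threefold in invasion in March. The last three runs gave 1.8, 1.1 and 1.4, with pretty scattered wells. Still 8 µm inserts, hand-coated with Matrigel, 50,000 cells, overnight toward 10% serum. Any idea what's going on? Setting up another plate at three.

My best bet is the Matrigel coating, since scattered wells usually mean uneven gel. The sublines may also be converging. Hypoxia-induced invasiveness can fade with passage, and after severe hypoxia, cells sorted as diploid can later develop enlarged nuclei like their tetraploid siblings. That may not hold for HT1080, but either line could have moved.

For three o'clock:

1. Coat everything from one aliquot thawed on ice, using cold tips. Match March's lot and protein concentration if possible. Otherwise, try 100 µL at 0.25 mg/mL per 24-well insert, set for two hours at 37°C. Use precoated inserts if time is short.
2. Harvest both lines at about 70% confluence, wash out serum, and remix before seeding each insert. Check underneath for bubbles.
3. Run three coated and two uncoated inserts per line, plus ordinary wells to confirm equal seeding.
4. Stop at a fixed time, around 16 hours, since HT1080 can crowd the underside and flatten differences. Swab consistently and count the whole membrane or five fixed fields.

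If only the coated wells scatter, blame the coating. If both sets scatter, look at seeding and swabbing. If the membranes are crowded, drop to 25,000 cells.

Tight wells with a small ratio point to drift, so thaw vials from around March and compare invasion, nuclear size and DNA profiles against the current cultures. Include never-hypoxic cells at matched passage as your reference. If the March vials also show little difference in invasion, the threefold result was probably an overestimate.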